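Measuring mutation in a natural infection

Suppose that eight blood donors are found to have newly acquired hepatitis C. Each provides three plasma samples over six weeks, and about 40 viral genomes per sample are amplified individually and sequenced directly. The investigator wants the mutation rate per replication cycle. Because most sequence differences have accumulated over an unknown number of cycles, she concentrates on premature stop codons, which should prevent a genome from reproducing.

If that expectation always held, every stop-bearing genome would mark a fresh mutation. In practice, some defective genomes leave descendants. Intact genomes in the same cell probably supply the missing proteins, although this mechanism is inferred rather than demonstrated. Inheritance itself can be checked by looking for persistence across dates and shared linked mutations.

The proper unit is therefore the mutation event. Begin by screening for host editing, seen as excess G-to-A changes at tryptophan codons in APOBEC3 contexts. Affected sites need a separate rate, with repeats merged only on evidence of descent.

For other sites, combine all of a donor's samples and count each distinct stop substitution once per founder lineage. Sum over donors to obtain N. Independent recurrence is negligible among 120 genomes, though it would be expected in deep sequencing. Then calculate μ = 3N/T, where T totals the possible stop-creating substitutions in every scored genome, duplicates included.

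Present an exact Poisson interval, the repeats and the unmerged estimate. With around ten events, expect roughly twofold uncertainty, which may exceed the correction. Inherited stops seen only once and laboratory reverse transcription errors probably leave some upward bias.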